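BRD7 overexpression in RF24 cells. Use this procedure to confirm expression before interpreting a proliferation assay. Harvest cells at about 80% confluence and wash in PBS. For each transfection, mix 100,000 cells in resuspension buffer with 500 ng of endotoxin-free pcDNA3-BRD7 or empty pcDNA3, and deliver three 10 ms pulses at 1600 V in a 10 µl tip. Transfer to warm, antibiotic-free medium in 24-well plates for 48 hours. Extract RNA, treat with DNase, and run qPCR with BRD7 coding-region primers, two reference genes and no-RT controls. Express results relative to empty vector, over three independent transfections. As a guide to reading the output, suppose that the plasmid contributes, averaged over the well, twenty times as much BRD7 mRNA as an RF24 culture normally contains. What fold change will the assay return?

My first thought is that the plasmid is also a PCR template, since coding-region primers can amplify it. Half a microgram is roughly 60 billion copies, and some will accompany the RNA. To inflate the answer appreciably, it would have to survive extraction and DNase at a level approaching that of the BRD7 cDNA. The no-RT controls measure exactly this: a gap of five cycles means only about 3% contamination. I expect the treatment to be adequate, and a failure would be visible.

Next I consider what the pulses, buffer and foreign DNA do to endothelial cells. They kill some and can provoke stress or interferon responses, which might shift endogenous BRD7 or the reference genes. However, the empty-vector cells get the same treatment, endotoxin and antibiotics are absent, and both have 48 hours to recover. Even doubling endogenous BRD7 specifically in the overexpressing wells would add only one unit. A reference shift would matter more, but a large, matching shift in both genes is unlikely.

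The primers count endogenous and plasmid transcripts together, and the twentyfold contribution already averages in untransfected cells. I therefore expect about 21-fold relative to empty vector, or a ΔΔCt near −4.4, which in practice is indistinguishable from twentyfold and confirms overexpression at the mRNA level.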